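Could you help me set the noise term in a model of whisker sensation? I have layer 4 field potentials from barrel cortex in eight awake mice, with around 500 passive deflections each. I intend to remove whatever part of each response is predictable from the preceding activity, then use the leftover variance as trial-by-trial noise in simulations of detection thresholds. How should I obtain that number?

Your noise estimate depends on how you measure prestimulus state. The traditional ratio of 1–5 Hz to 1–50 Hz power was developed under anesthesia. In awake mice it can leave about a third of the predictable variance in the residual, inflating your simulated thresholds.

For each recording, withhold 30% of trials. Summarize the first 25 ms of response, minus onset voltage, with two principal components. Predict their weights from prestimulus voltage level and power(a to b Hz) / power(1 to 50 Hz), taken over the previous two seconds. Make sure no filter carries the response backward.

Above all, search widely: vary a upward from 1 Hz and b from 5 to 40 Hz or beyond, choosing by five-fold cross-validation on training trials. Neither extra contacts nor a fancier predictor substitutes for this.

Compare withheld errors against 1–5 Hz, checking that the improvement exceeds two resampling standard errors and that shuffling abolishes prediction. Use the tuned model's withheld residual variance, state its band, and call it unexplained variance, since some may reflect state you haven't measured.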